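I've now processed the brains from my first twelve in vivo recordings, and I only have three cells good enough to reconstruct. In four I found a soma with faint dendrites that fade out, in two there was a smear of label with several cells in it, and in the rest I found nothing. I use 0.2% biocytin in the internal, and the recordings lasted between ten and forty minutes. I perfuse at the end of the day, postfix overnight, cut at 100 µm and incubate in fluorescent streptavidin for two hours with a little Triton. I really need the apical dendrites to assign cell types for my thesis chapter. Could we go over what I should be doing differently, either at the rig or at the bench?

My best bet is that the fading dendrites are understained, since two hours is short for 100 µm sections. The smears and missing cells more likely arise at the rig. I'd make these changes:

1. Stain for longer. Use streptavidin at about 1:500 in 0.3 to 0.5% Triton for 24 to 48 hours at 4 °C on a shaker. Try this first on your four faint cells and the blank brains, because unmounting and restaining may rescue them. Dendrites that are bright at the cut faces but dim in the middle indicate poor penetration, whereas fading with distance from the soma indicates a weak fill.

2. Load more biocytin. Go to 0.5%, check the osmolarity, and aim for at least 15 to 20 minutes with good access. See whether your three successes were also your longest or lowest-resistance recordings.

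3. Spill less internal. Smears usually come from biocytin ejected on the approach, so drop to 20 to 30 mbar once through the surface. Limit attempts per site, and space recorded cells a few hundred micrometres apart, noting position and depth.

4. Withdraw gently. Back out along the pipette axis over a minute or so, watching for the resistance to rise as an outside-out patch forms. Pulling away quickly can destroy the soma and leave you nothing to find.

5. Perfuse sooner. Aim for within an hour or two of a good cell, since damaged cells can deteriorate over the day. Your overnight postfix is fine.

6. Keep the apical dendrite traceable. Cut parallel to it, which is roughly coronal for much of dorsal cortex, and keep every section in order, as the tuft often lies in a neighbouring one. Take care with the surface under the craniotomy when removing the brain.

Even good technique loses some cells. For partial fills, soma depth, apical trunk thickness and firing pattern may still support a provisional cell type, provided you report those separately.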